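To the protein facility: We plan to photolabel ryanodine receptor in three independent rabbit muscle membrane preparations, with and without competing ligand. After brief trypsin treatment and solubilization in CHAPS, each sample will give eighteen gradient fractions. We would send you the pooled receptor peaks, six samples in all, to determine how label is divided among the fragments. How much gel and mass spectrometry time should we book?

Reply: We often query replication, but three independent preparations are a reasonable start. The booking depends more on the fact that you would send part of each sample and draw conclusions about all of it. A collection step can leave a particular kind of material behind every time. In solvent extraction of bacterial surfactants, much of the product can miss the collected solvent, probably trapped by protein between the liquids, so production reads low.

Your equivalent of that neglected layer is the upper gradient. Nicked receptor can sediment like the intact channel while a large, strongly labeled fragment stays near the top, probably loosened by detergent. This is known for only one fragment, but if it happens with your probe, all three replicates would agree on inflated shares for the retained regions.

Please book a complete analysis of one preparation first. Send all eighteen fractions and the pellet from both digests and from an undigested control, making 57 lanes to read for label and protein. Add a lane of purified receptor, labeled, digested and loaded directly, to reveal bands missing from the peak. Allow mass spectrometry for every competable band, because receptor fragments can travel with labeled contaminants such as the calcium pump. Then schedule the other two preparations to cover every fraction that contains labeled receptor.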